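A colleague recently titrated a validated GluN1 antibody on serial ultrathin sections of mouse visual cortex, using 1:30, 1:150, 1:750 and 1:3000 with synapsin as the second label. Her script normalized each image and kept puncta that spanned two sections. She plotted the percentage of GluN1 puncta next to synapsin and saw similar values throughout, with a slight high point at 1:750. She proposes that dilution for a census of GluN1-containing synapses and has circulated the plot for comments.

The plot does not yet justify 1:750. A nearly level percentage is expected from a validated antibody under this processing, since dilution removes puncta at synapses and elsewhere in similar proportions. The slight high point could easily be noise. Across a range this wide, the weakest stain may detect only a half to an eighth as many synapses as the strongest, which would seriously bias a census.

No new staining is needed to check. She should take the number of GluN1 detections paired with synapsin in each stack, obtained with the same probability cutoff, and divide by the stack's volume. If this density holds at 1:150 and drops at 1:750, she should use 1:150. If it holds through 1:750, her choice stands. Only a substantial rise in percentage would warrant losing density. Values far above 1 synapse per µm³ would raise concern about nonspecific binding.

The expected size of the loss rests on little evidence, so her own density curve should decide. Her percentage remains the main measure for comparing this antibody with another against GluN1.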